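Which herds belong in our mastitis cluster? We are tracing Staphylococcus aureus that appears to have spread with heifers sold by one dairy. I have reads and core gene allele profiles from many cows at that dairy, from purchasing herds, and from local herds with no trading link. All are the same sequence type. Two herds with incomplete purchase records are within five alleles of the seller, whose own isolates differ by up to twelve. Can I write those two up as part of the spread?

Not yet. A regional lineage can reach farms independently, leaving an unrelated isolate nearer to the seller's than some of those are to each other. A threshold would admit it. So might UPGMA, whose equal-rate assumption can group a close outsider ahead of a divergent descendant.

Test for shared descent instead:

1. Use combined assembly-based and assembly-free calls, or assembly-based calls alone, ignoring missing loci pairwise. Avoid relying solely on assembly-free core calls.
2. Add a related outgroup and root a neighbor-joining tree on it. This algorithm tolerates unequal rates.
3. Provisionally accept the two herds only if they sit inside the clade containing the seller and documented buyers.
4. Confirm with whole-genome MLST or a whole-genome SNP phylogeny, however convincing five alleles looks.
5. Report the tree, distances and separating variants together with whatever movement records you can recover.

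This advice is borrowed from sparse evidence in Listeria, so use your unlinked herds as a test. If they also fall inside the clade, it cannot establish the seller as the source.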